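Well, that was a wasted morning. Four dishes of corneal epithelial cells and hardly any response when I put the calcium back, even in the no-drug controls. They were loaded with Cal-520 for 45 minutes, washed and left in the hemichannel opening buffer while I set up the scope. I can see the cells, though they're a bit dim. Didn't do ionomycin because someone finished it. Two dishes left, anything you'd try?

My best bet is that they sat in the opening buffer too long. Open hemichannels can leak Cal-520 and metabolites, which would explain both the dimness and the poor response. Keep the last two dishes in normal calcium-containing medium until the scope is completely ready. If they're already in opening buffer, give them 30 to 60 minutes in medium and reload.

Load one with about 5 µM Cal-520 AM and 0.02% Pluronic for 60 minutes at 37°C, then rest it for 20 minutes in calcium-containing saline. Skip probenecid, which blocks pannexin channels. Focus, start recording, rinse into opening buffer for just five minutes, then restore calcium to 2 mM, allowing for any EGTA. Record for at least five minutes, then finish with 100 µM ATP as your ionomycin substitute. Resting Cal-520 is normally dim, so judge it by that response.

If add-back works, repeat it on the last dish with your blocker. If only ATP works, the dye and cells are fine, so try ten minutes of opening without magnesium on the last dish. If your buffer is calcium-free, use about 60 µM calcium and no EGTA for that attempt, since too little calcium can remove most of the add-back response in keratinocytes and might in your cells too. If neither works, suspect loading and use a fresh dye aliquot, testing ATP before any calcium removal.

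If you still have this morning's dishes, try ATP on one in normal saline first. A strong response would argue against dye loss and point towards the opening conditions, without costing you a fresh dish.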